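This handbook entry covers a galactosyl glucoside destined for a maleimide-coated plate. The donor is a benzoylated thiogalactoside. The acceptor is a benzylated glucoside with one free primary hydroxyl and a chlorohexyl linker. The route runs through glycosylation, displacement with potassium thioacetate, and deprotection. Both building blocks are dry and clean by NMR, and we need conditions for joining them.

Use the ordinary premixed coupling. Activating the donor separately matters when the acceptor contains a promoter-sensitive group, such as a thioester. This acceptor carries an alkyl chloride and gains its sulfur only afterward.

1. Stir both partners in dry dichloromethane over 4 Å sieves to remove water.
2. Cool to −30 °C and add NIS (1.2 equivalents per donor) and TfOH (0.1 equivalent), which the linker tolerates.
3. When TLC shows completion, quench the acid with base, filter, and wash with thiosulfate to remove iodine.
4. Purify, then verify the product by mass and NMR.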